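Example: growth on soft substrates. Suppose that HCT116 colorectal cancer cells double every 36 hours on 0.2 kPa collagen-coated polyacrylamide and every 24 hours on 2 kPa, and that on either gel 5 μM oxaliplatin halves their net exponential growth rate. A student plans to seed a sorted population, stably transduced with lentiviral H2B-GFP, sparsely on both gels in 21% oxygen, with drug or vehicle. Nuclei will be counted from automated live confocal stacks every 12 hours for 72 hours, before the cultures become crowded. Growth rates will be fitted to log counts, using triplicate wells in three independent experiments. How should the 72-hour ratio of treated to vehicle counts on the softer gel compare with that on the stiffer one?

Let's follow one cell through the experiment. It lands on collagen, attaches, and starts cycling at the pace its gel allows. It has room throughout, and oxygen is the same on both gels. Once oxaliplatin arrives, DNA adducts accumulate over hours, so slowing may lag a little, but we are given the net effect: half the growth rate on either gel.

Does carrying H2B-GFP change its life? An integration site or heavy histone expression could slow an individual cell, but a sorted population averages over many sites, and moderate expression is generally well tolerated. The same population also goes into every well. Even a 10% slowing would only move our ratios to about 0.54 and 0.39. To erase the difference, the label would have to slow growth by a third on the stiff gel alone, which is implausible.

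Every 12 hours our cell also gets a brief dose of blue light. Seven stacks at ordinary power, in a warm, gassed chamber, with half a day between them, are unlikely to alter its cycling appreciably.

So we can count doublings. On 0.2 kPa, vehicle cells double twice in 72 hours and treated cells once, giving 2/4, or 0.50. On 2 kPa, vehicle cells double three times and treated cells 1.5 times, giving 2.83/8, or about 0.35. The ratio should be about 1.4 times higher on the softer gel. That looks like resistance, but it comes entirely from slower growth, and the fitted rates should show the same 50% inhibition on both.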